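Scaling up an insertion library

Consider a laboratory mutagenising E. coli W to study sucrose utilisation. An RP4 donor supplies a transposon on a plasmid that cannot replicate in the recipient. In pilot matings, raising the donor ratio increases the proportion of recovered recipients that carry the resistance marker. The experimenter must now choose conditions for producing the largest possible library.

A proportion is a poor guide, because it can rise while the population collapses. Natural conjugative plasmids make an entry-exclusion protein that limits further mating with their new host. Standard suicide vectors omit it, and repeated engagement by excess donors can kill recipients, an effect called lethal zygosis.

The remedy is to express RP4 trbK from the delivered DNA. Insert the gene within the transposon, behind a promoter and ribosome-binding site that function in the recipient. Remove or methylate restriction sites and avoid CRISPR targets, since degraded DNA provides no protection.

Test the protected and original vectors in triplicate at 1:1, 10:1 and the intended ratio, using equal recipient inputs and mating times. Counterselect donors and calculate two quantities:

Survival = viable recipients after mating / viable recipients in a donor-free control.

Yield = edited recipients per millilitre × recovered volume in millilitres.

Maximise yield, and tune transposase expression once survival is secure, since protection alone may only prevent yield from falling. Verify the gain by counting unique insertions. Expect less benefit where recipients already survive well.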